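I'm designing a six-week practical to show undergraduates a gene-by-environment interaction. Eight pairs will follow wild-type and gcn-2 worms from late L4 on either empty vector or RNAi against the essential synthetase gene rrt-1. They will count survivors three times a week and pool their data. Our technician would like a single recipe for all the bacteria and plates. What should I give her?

Your demonstration depends on two genotypes responding differently to the loss of something both need, and the recipe decides how great that loss is. An interaction of this kind can vanish at either extreme. A trivial loss troubles nobody, and a crippling one is probably beyond the help of any protective gene.

If your technician follows a standard feeding protocol, she will use 1 mM IPTG to silence rrt-1 as fully as possible. The class could then watch both strains die early and in step, and conclude that environment matters while genotype does not.

The recipe should produce only partial knockdown, so calibrate it before term. Have her grow the HT115 clones overnight in LB with 50 µg/mL ampicillin and 10 µg/mL tetracycline, subculture with ampicillin alone, and induce portions at 0.1, 0.25 and 1 mM IPTG for three hours at a fixed density. Plate IPTG needs its own calibration, but matching it to the culture is a sensible start. At around 0.25 mM, expect the mutants to die two or three days before wild type, a small enough gap that you should pool at least a hundred worms per group. Pour the class batch only once you have a dose that trims wild-type lifespan by about 15–20% and separates the strains.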